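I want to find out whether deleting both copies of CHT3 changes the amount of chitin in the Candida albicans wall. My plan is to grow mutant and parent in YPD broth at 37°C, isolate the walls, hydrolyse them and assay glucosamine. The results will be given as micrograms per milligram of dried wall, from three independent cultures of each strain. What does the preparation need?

Each value will come from two measurements on the same material: the weight of a portion of dried wall, and the glucosamine released from that portion. The cells will have been broken open before either is made.

I do remember that this homozygote clusters in YPD broth at 30°C and 37°C, because mothers and daughters stay joined without Cht3. That matters when colonies or cytometer events stand in for cells, since particles averaging m cells give a count about m-fold too low. For such work I would compare cells per particle with the parent, and try growth on Winge agar at 30°C, where no separation defect is evident.

My denominator, though, is dry wall weight. A milligram of wall is a milligram whether it came from single cells or attached ones, and no count enters the calculation. Broth is fine, so my steps are the ordinary ones.

1. I will grow three independent cultures of each strain in YPD at 37°C and harvest them at the same growth phase.
2. I will wash the pellets and break the cells with glass beads, checking breakage under the microscope so that cytoplasm does not add to the weight.
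3. I will wash the walls with salt solution, extract them with hot SDS, and rinse them thoroughly with water.
4. I will freeze-dry them to constant weight and weigh out portions.
5. I will hydrolyse all portions in acid under identical conditions, remove the acid, and assay against glucosamine standards and a reagent blank.
6. I will divide the total micrograms of glucosamine by the milligrams of wall hydrolysed, treating each culture as one replicate.

I am keeping the YPD flasks and comparing the strains directly per dry wall weight, with no correction for cell number.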